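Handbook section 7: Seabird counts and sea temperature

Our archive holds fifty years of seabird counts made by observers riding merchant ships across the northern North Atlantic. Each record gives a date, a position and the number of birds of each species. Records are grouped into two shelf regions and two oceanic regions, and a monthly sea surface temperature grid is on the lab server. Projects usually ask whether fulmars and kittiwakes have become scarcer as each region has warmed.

Before interpreting a bird trend, establish whether the water along the transects warmed. Ships change routes, and the resulting bias can equal or exceed regional warming of roughly 0.01–0.02°C per year. Treat each region separately.

1. Extract two tables from the same temperature grid, one for the cells and months with counts and one for all cells and months. Using one source excludes instrument differences. Bin and weight the first table like the counts, so that it describes the same water.

2. Trim the region, and your claims, if much of it is icebound or remote from shipping. The counts cannot speak for those areas.

3. Fit temperature = month effect + a × centered latitude + b × year + error to both tables, and compare b and its interval. This is the decisive step, because latitude and month do not absorb east–west movement. Shelf slopes are more likely to agree. In the North Atlantic Drift or sub-Arctic, be prepared for flat or falling transect temperatures.

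4. Compare monthly means separately. Transects can run a couple of degrees cold with the correct trend, or match the seasonal cycle with the wrong trend.

5. If slopes differ, split each sampled temperature into its long-term cell-and-month mean and the remaining anomaly, and refit both. The means are fixed, so any trend in them comes from sampling. The anomaly trend estimates local warming.

6. Plot longitude against year and refit on consistently visited cells. This helps show whether route changes are responsible.

7. If disagreement persists, report bird trends for the surveyed locations, and do not attribute them to regional warming without further evidence. The ships may have moved into different bird communities.

The evidence for this problem comes from limited plankton survey work, and route drift is a plausible but unconfirmed cause. Step 3 tells you whether our archive is affected.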